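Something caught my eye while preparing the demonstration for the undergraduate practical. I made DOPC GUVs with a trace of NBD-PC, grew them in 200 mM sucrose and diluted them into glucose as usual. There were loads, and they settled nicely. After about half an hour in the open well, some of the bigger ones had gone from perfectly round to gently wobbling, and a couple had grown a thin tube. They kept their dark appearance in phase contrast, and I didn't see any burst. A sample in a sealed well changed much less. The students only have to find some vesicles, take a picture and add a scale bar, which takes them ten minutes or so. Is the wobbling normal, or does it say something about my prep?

The wobbling is normal, and your prep sounds good. Water evaporates from the open well, concentrating the glucose and drawing water out of the vesicles. They lose volume but keep the same membrane area, so the tension drops and thermal fluctuations become visible, most obviously in the big ones. The spare membrane can also form thin tubes.

Your sealed well is just the control you would want, since it changed much less. The dark appearance in phase contrast shows that the vesicles are still holding their sucrose, so there is no sign of significant leakage.

You don't need to change the preparation for a ten-minute exercise. On the day, I would just do the following:

1. Keep the stock in a capped tube and fill the wells shortly before each group starts, allowing your usual settling time.
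2. Put a coverslip or lid on any well that will be waiting around, which also reduces drift from convection.
3. Have students find vesicles in phase contrast and switch to fluorescence only for a picture, because NBD bleaches quickly.

You could also leave one well open deliberately for half an hour as a demonstration. Comparing it with a sealed one lets the students see osmosis at work, and shows that a bilayer is soft enough to be shaken by thermal motion alone.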